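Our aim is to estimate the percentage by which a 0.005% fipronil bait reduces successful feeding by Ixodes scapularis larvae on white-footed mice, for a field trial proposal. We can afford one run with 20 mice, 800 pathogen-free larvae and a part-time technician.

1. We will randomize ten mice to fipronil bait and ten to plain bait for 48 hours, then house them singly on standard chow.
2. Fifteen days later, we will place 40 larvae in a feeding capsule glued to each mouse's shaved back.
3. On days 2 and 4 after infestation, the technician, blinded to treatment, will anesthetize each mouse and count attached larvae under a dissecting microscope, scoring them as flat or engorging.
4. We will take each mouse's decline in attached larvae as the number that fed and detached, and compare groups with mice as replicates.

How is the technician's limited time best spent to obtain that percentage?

Step 4 treats a larva that has left the skin as one that has fed. On an untreated mouse that is a fair approximation, since attached larvae mostly let go when they are full. On a treated mouse, I expect some to take in fipronil, die and fall off while still flat. Both outcomes lower the attached count, so a mouse that killed every larva could score the same as one that fed them all.

I wondered whether scoring larvae as flat or engorging would rescue this, but I doubt it. A larva that is swelling on day 2 could still die, and its absence on day 4 would not reveal its fate. Dead larvae can also remain attached, while healthy ones may need beyond day 4 to finish. More frequent inspections of the skin would cost time and anesthesia while leaving much of that ambiguity.

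Nor can I assume that fifteen days removes the problem, because fipronil and its active sulfone metabolite persist in fat, and continued killing is the effect being tested. I am less worried about differences in bait intake, which are part of how a bait performs. Randomization and blinding cover allocation and scoring bias, and the mouse is the right replicate.

The capsule offers a direct measurement, since it should retain whatever detaches. A live, replete larva is readily distinguished from a flat or shriveled one, so I am confident that the technician's time is best spent recovering and counting live, replete larvae. I would replace the two attachment counts with brief, blinded capsule collections on days 3, 5 and 7. At each visit I would check the seal and record any breach, because escaped larvae would otherwise look like failed feeders.

Each mouse's feeding success is then its total of live, replete larvae divided by the 40 applied. The percentage reduction is 100 times one minus the ratio of mean treated success to mean control success, with a confidence interval obtained by resampling mice.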